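Dear colleague,

Anyone comparing pectins would suppose that faster digestion of the more methylated one shows an enzyme's taste for methyl groups. But that product may also have shorter chains, which often go with faster cutting, though causation is unproven. Extra replicate wells would only repeat the ambiguity.

Brain imagers face something similar when smoothing that respects anatomy beats ordinary smoothing. It also averages fewer points, which some scores reward, and scanning more people won't separate the explanations. Both comparisons let a side property into the score. Now to your plan.

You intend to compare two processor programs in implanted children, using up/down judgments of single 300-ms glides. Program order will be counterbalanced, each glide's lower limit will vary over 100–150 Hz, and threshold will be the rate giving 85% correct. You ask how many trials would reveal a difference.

Your counterpart to chain length and weaker smoothing is height. Steep glides reach higher, and children call high sounds "up" whatever the rove, so steep falls lose marks. A program that merely made the extra height of steep glides more noticeable might change your threshold, and more trials would only make you surer of the wrong interpretation.

Change the task before counting trials. Have children find the odd one among three sweeps with identical frequency limits, the second or third being reversed. Begin with ten trials per direction at each rate, doubling from 0.17 to 11 octaves/s, then recentre for each child, typically near 2.5. Some will never reach 85%, so loosen the lapse limit and use d′ = 0.77. Base your final numbers on how well those thresholds repeat.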